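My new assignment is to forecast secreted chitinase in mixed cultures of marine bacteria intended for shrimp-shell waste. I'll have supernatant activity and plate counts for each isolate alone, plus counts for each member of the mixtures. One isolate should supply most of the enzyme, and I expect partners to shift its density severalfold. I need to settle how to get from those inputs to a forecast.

First I must find out whether the main producer's activity per cell holds steady over that shift. I'll grow it by itself to three densities: the one it normally reaches alone, the one it reaches in mixtures, and one in the middle. Each gets three replicates, the same chitin supply and the same harvest time. Then I'll divide supernatant activity by count.

The extra flasks are worth it because multiplying a per-cell figure by mixture counts can go badly wrong. In starch-degrading Bacillus and Paenibacillus, activity mostly flattens as counts climb, and that calculation has several times the error of just totalling monoculture rates. My own hunch is that sugars released from starch turn down amylase expression. Chitinase in marine isolates needn't follow the same pattern, but if it did, I could mistake my arithmetic error for partners changing secretion.

A roughly constant quotient will let me scale this isolate by its count. If it drifts, I'll total the monoculture rates without weights and try that forecast against a handful of assayed mixtures. The nine flasks go on the schedule first.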